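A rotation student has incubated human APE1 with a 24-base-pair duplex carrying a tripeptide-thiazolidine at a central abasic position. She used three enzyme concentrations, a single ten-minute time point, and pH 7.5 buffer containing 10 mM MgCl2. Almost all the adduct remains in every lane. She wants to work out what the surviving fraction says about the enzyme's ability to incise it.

With excess enzyme E, binding followed by cutting gives approximately F = exp(−kt), where F is surviving adduct and k = kmax·E/(K + E), with K the half-saturating concentration. Extra enzyme can only bring k towards kmax, so the remaining levers are buffer and time. At 10 mM magnesium, k stays tiny even with micromolar APE1. At 0.1 mM MgCl2 and pH 6.8, expect saturation near 20 nM and cutting over tens of minutes. She should therefore run longer time courses in both buffers before inferring resistance. Because reversion also lowers F, she needs enzyme-free controls and a 3′ label showing peptide on the cut fragment.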